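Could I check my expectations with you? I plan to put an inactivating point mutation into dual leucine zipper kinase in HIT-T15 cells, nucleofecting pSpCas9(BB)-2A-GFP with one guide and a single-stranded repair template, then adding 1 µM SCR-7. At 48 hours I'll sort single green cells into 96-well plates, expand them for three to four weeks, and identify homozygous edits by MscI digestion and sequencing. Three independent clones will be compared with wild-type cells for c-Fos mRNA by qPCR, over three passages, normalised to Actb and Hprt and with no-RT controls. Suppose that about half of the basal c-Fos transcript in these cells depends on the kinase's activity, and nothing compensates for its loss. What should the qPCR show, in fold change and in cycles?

Your editing workflow was developed largely in robust human and mouse lines, and it assumes that single cells grow readily and that the genome sequence is known. HIT-T15 is a slower, cluster-forming Syrian hamster beta-cell line, so the guide, template and primers must match hamster sequence, and lone cells may recover poorly. Conditioned medium, spare plates and some extra growing time are sensible. This mainly affects how many clones you obtain, rather than what a confirmed homozygous edit does.

Cas9 could also cut elsewhere, and hamster off-target prediction is less well supported. To mislead you, though, an unintended mutation would have to alter c-Fos substantially and recur across independent clones. A shared guide makes that possible, but it requires an efficiently cut site that also happens to regulate c-Fos. With transient Cas9 expression and a reasonably specific guide, that is unlikely, even with brief SCR-7 exposure.

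Finally, cloning itself can shift basal expression relative to a parental population. It would take a consistent twofold rise to erase your effect, whereas three independent clones are more likely to scatter in both directions. Any acute c-Fos induction from sorting will have ended weeks earlier.

With cells harvested at matched density and time after feeding, expect c-Fos at about 0.5 times wild type, a twofold decrease, across all three passages. At near-perfect amplification efficiency, that means a c-Fos Ct about one cycle later and a ΔΔCt of about +1. Actb and Hprt should stay steady, and the no-RT controls should be negative or very late.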